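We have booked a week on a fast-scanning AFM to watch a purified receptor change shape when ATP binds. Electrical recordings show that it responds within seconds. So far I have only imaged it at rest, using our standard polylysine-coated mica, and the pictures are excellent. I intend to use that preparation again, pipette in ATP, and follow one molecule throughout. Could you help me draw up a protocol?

Save the polylysine for your resting pictures and make the movies on a less adhesive surface. A receptor held that firmly can need several times more ATP and take minutes over a change that otherwise takes seconds. Restricted subunit movement and ATP binding to the coating are both plausible reasons. You will lose some sharpness in each molecule, but averaging helps restore it.

1. Cleave the mica and leave it uncoated. Cover it with 1 M KCl, 10 mM Tris-HCl, pH 8.0, at room temperature for 30 minutes.
2. Exchange into 25 mM Tris-HCl, pH 7.4, with 137 mM NaCl and 2.7 mM KCl. Calcium can prevent the wider subunit separation, so start without it.
3. Let the receptor settle for about 30 minutes. Tune dilution and gentle rinsing until each field holds ten or more distinct particles.
4. Shield the sample from light and add 200 µM caged ATP. Calibrate your flash, since the free concentration depends on its yield.
5. Film a baseline, then flash without stopping the scan. Use two frames per second unless the noise allows more.
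6. Expect the particles to shift. Find them anew in each frame, align their orientations, and average about ten for each time after the flash.
7. Examine raw particles and averages without imposed symmetry. Picking only lobed particles exaggerates the response, and lobes of one receptor should move as a group.
8. Run UV alone, verify reversal on washout, and compare with receptors in a supported bilayer. Use the bilayer throughout if yours detach or require lipid.

If the response is sluggish, revisit attachment before dose. This guidance rests on P2X4, and the separate contributions of coating, KCl, pH and delivery remain uncertain, so spend one session varying only the surface. Finally, describe any separation as a shape change, because it does not establish a wider pore.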